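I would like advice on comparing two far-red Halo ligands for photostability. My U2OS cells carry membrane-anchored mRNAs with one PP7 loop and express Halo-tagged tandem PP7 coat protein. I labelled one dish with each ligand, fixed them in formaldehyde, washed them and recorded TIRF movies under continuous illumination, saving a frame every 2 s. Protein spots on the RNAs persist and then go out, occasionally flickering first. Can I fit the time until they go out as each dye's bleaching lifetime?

In living cells, tandem PP7 coat protein leaves its loop within seconds and is replaced, despite nanomolar affinity. There, a lost spot usually means dissociation, and following it requires sub-second frames. Your cells were fixed, so the protein is crosslinked in place and exchange has stopped. You can read permanent signal loss as bleaching and proceed with your fit.

Select isolated spots with single-molecule intensity and one final downward step. Correct for drift and confirm that the RNA stays in focus. Bridge brief dark gaps, since a spot returning at the same position is most likely the same dye blinking. Record the time from the start of illumination to final loss, treating spots still lit at the end as censored.

If the survival curve is exponential, the lifetime is the summed observation time divided by the number of bleaching events. Your 2 s interval is adequate for lifetimes of about 20 s or more. Match illumination and buffer between dishes, and compare brightness too. The lifetimes apply to these conditions and may differ in live cells.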